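When does a result belong to a substance, and when to one batch of it? The respiration inhibitor antimycin A can arrest heart-derived cells if taken from one lot, yet allow nearly normal growth if taken from others. The difference responsible remains unidentified, and repeating the experiment from one vial cannot reveal it.

Similarly, a virus strain can appear feeble in airway cultures because of the particular stock used. Passaging probably leaves defective particles that hinder growth but escape the infectivity count, so apparently matched doses are not equivalent. In both cases, the accepted description of a material conceals variation that matters.

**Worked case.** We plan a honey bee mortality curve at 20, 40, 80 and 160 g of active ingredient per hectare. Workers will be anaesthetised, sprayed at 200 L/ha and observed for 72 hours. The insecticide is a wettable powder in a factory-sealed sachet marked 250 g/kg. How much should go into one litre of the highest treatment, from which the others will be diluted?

A whole series derived from one source inherits that source's deviation, while remaining perfectly consistent internally. The sachet is our counterpart of the vial or stock. It could yield a smooth curve in the wrong place, understating toxicity if weak and overstating it if strong.

Even sealed pesticides can differ from their labels by a quarter or more. No second lot is needed to discover this, because active content can be assayed. Analyse three portions by validated chromatography, then use:

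Product mass (g) = 1000 × rate (g/ha) × volume (L) ÷ [deposit (L/ha) × measured content (g/kg)].

A content of 200 g/kg would require 4.00 g, against 3.20 g by the label. Analyse all four solutions at loading, weigh sprayed discs throughout (1 µL/cm² equals 100 L/ha), and plot mortality against measured concentration times measured deposit.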